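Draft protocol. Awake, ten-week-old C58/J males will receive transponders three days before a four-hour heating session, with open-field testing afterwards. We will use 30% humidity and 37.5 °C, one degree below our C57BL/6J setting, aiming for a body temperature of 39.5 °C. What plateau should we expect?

Comments. This is another population's calibration, slightly adjusted, and such estimates stay too close to their source. Vessel-tracing software trained on other tissues can likewise overcount branches in skin, possibly because the vessels look unfamiliar.

You are assuming that these mice run nearly as close to air temperature as C57BL/6J. Expect an overshoot of uncertain size, endangering them and confounding the behaviour. Although cooler at rest, C58/J hold 39.5 °C at 33.5 °C and exceed 40 °C at 38.5 °C.

1. Pilot two or three at 33.5 °C, reading every five minutes until stable.
2. Increase by 0.5–1 °C only if they plateau below target, and decrease as any approaches 40 °C.
3. Remove and cool any mouse that shows distress or reaches 40.5 °C.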